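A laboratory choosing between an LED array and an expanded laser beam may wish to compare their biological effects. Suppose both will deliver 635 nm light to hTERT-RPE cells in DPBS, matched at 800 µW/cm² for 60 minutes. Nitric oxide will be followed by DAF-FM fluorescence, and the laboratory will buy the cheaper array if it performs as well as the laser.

Test both sources in the same DPBS supplemented with 8 mM sodium pyruvate, giving each its own foil-covered wells on the exposed plate. At this dose, pyruvate supports a fluorescence gain of around 15%, whereas unfueled cells show no detectable response and succinate produces a loss. In plain DPBS, two sources could thus appear equivalent merely because neither moves the signal. Baseline fluorescence is also severalfold lower without pyruvate, so mismatched buffers could pass for a difference between lamps. The basis of these fuel effects remains unclear.

Take readings directly after illumination and one hour on. For each source, calculate the percent change from its covered wells, and confirm that the raw difference exceeds their scatter. Include cell-free wells with free DAF-FM, and turn to an independent nitric oxide assay if they shift similarly.

To qualify another fuel, run it beside pyruvate and plain DPBS, each lit and covered, and require a rise that needs cells. If nothing rises, check dye loading and delivered dose. Choose the array only if both sources give clear, comparable rises in the same buffer.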